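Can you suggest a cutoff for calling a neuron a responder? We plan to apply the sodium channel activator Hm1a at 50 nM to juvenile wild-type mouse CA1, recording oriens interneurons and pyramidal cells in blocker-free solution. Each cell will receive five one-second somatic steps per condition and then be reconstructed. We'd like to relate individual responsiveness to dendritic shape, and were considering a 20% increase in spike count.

A cutoff can only sort what the measurement captures, and yours introduces its signal past the structures that normally receive it. When a treatment acts on a bypassed stage, affected and unaffected individuals can give the same reading.

Somatic steps probably leave out dendritic amplification, and their spike counts can hold steady in cells that Hm1a does affect. You would undercount responders, then seek anatomical explanations for mistaken labels.

Classify on synaptically evoked spike probability instead. Titrate Schaffer collateral stimulation at 1 Hz to about 50% firing in each cell, and use exactly that intensity again in drug. Expect increases among pyramidal cells as well as oriens interneurons, even with inhibition intact, so don't use pyramidal cells to define the noise floor.

The cutoff then depends on the number of trials. With n independent trials per condition, and probabilities p1 before and p2 after, the standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n]. Ten trials give about 0.22, uncomfortably close to the rise of roughly 0.3 expected in interneurons, while fifty give about 0.10. A reasonable rule, though it hasn't been validated, is to collect fifty per condition and call a cell responsive only when its increase exceeds both two standard errors and the range in your own time-matched vehicle recordings.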